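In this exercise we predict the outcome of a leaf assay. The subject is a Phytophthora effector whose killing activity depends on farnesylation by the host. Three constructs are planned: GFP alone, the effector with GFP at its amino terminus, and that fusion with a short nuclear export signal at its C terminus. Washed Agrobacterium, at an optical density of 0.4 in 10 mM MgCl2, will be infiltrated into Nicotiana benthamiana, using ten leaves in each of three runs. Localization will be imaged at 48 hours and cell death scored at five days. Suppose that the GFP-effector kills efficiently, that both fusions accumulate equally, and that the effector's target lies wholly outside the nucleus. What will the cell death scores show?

Consider what each effector molecule encounters after Agrobacterium delivers its gene. Over the first day or two, fusion proteins emerge from cytosolic ribosomes and meet the host farnesyltransferase. This enzyme recognizes a CaaX motif, in which the cysteine must sit four residues from the free C terminus. The GFP-effector presents that motif normally because its tag is at the other end. It is farnesylated, typically trimmed and methylated, and can then act on its target.

The molecule bearing the export signal has a different history. From the moment it leaves the ribosome, its cysteine is followed by extra residues, so the enzyme no longer sees a terminal CaaX motif. Even a short extension is enough, and waiting longer does not help, because the protease that normally trims the tail acts only after prenylation. The protein can fold, fluoresce and accumulate just as well while remaining unmodified. Since killing depends on farnesylation, this defect should remove essentially all activity.

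Export itself should cost the molecule little, as it is returned to the side of the nuclear envelope where its target lies. At 48 hours it will probably appear depleted from the nucleus and diffuse in the cytoplasm, seemingly confirming that the design worked. Yet it was already inactive before export could matter.

At five days, the GFP-effector should therefore give strong cell death, while the export-signal fusion should give little or none, resembling GFP alone. This would look like a requirement for nuclear entry, but would actually reflect lost farnesylation. A valid test would place the export signal at the amino terminus or between GFP and the effector, leaving the CaaX motif terminal, and that version should still kill. A mutated export signal at the C terminus and a CaaX cysteine-to-serine mutant should both fail to kill, exposing the artefact.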